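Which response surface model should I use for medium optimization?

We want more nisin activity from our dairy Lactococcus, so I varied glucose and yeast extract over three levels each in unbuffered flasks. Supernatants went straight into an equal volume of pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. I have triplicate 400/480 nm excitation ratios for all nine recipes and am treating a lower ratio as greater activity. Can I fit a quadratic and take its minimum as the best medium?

You varied glucose in unbuffered flasks and used the supernatants directly, so acidity and lactate probably vary along with your design factors. Near pH 4 to 4.5, lactate-rich samples can leave pHluorin2 faint and without either excitation peak, even with that MES. Ratios may then err high or low, and your fitted optimum could be an artifact that triplicates will not expose.

Remeasure before fitting. Set every supernatant to pH 6.2 using NaOH, equalize the final volumes and incubate 1:1 with sensor cells for 30 minutes. Read emission at 520 nm, adding 440 nm to your two excitations. Admit a well to the model only when its 440 nm signal is below the average of its neighbors. Check the pH of any failure and redo it. It is unclear how commonly the peaks vanish, so also scan cells with your most acidic sample, raw and neutralized.

Convert accepted ratios to percent intact, 100 × (R − Rnisin)/(Rmedium − Rnisin), using sterile medium and 10 µg/mL nisin as references. If several recipes approach zero, dilute all samples equally to separate them. Then fit your quadratic and verify its optimum with fresh cultures.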